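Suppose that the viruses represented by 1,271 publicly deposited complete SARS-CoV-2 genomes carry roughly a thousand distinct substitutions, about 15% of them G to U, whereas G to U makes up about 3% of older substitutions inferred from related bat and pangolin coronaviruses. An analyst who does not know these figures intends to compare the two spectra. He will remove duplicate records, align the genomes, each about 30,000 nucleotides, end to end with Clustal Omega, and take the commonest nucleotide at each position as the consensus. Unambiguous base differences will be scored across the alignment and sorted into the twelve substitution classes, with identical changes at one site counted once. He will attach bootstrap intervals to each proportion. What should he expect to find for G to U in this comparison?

If he ended up with a wrong proportion and reassuringly narrow intervals, where would I look? The bootstrap only resamples the differences he has scored, so it cannot tell whether they are real. My first suspect would be the genome ends, which he isn't masking. Coverage falls there, assemblies stop at different positions, and an end-to-end alignment can misplace ragged bases or poly(A) tails. Because each distinct change counts once, one poor record could contribute several false variants.

How many would it take? He starts with about 150 G-to-U changes among 1,000. Diluting that to 3% would require about 4,000 false variants, none of them G to U. If the troublesome ends span roughly 200 positions, they can supply at most 600 distinct substitutions, and I would guess at tens to a couple of hundred. Even 200, with no G to U among them, would only lower the share to 12.5%. If they were spread evenly across the twelve classes, he would get about 14%. That could shift the estimate, but it would leave the contrast intact.

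Could errors inside the genomes inflate the share instead? Oxidative damage can make G read as T, but it usually affects a minority of reads and seldom reaches an assembled consensus. Here the viruses really carry the excess, so a few such calls would only add slightly to it.

I therefore expect him to find G to U at about 15% of the human-phase substitutions, perhaps a point or two lower, with a bootstrap interval of roughly two percentage points either side. That is four to five times the 3% among the older substitutions, and clearly separated from it. Trimming about 100 bases from each end would tidy the estimate, but he should see the excess either way.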